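How can an instrument find crystals that aren't there? Fit the NMR signal of fat with one curve per crystal form, and it can report a form that is absent. Probably one curve describes the real crystals badly, and another collects the leftovers.

In muscle MRI, fix water's unhindered diffusion rate too high, and the model explains the slower movement it sees by shrinking the fibres, whose diameters still look believable. Both fits bend one part because another cannot move.

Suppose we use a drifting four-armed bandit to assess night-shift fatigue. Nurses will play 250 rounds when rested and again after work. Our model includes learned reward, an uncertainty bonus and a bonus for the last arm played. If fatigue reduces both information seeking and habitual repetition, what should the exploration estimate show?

Our rigid part is the one-round memory, and the uncertainty bonus, like fibre diameter, will bend. Returning to arms played a few rounds ago looks like a dislike of uncertainty. Tired nurses would do less of this, so expect an understated fall, perhaps none. We might wrongly declare their information seeking intact.

Controlling perseveration calls for a fading trace of all choices. Each round, move every arm's trace a fitted fraction towards one if played, or zero otherwise. Let fatigue change that fraction and the trace's weight, as well as exploration and choice noise. Then compare uncertainty measures on held-out data, since simply counting the distinct alternatives played since an arm's last use can rival Kalman-filter uncertainty.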